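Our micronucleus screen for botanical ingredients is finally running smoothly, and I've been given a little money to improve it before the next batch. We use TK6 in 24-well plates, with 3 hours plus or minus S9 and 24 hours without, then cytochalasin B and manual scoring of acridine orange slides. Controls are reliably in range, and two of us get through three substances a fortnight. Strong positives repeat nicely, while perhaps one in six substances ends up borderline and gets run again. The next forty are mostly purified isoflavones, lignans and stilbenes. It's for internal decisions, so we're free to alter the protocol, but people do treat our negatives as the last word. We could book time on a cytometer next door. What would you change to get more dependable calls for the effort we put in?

I'd first change the 24-hour arm so that it captures divisions during exposure. Some compounds in these classes disturb the spindle reversibly, and scoring only binucleates formed after washout can miss them, even with good controls. Drop cytochalasin B and measure cytotoxicity by relative population doubling, or add it during treatment if you prefer binucleates. Scoring mononucleates on a few old negative and borderline slides is a cheap check for missed positives.

- For anything not clearly positive, add 48 hours' exposure without S9, then about 23 hours' recovery (in cytochalasin B if scoring binucleates), with its own dose range and controls. A day's exposure can miss oestradiol in TK6 even with recovery, possibly because it slows cycling. For your oestrogen-like compounds this is a precaution, so track whether it changes any calls.
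- Spend the money on flow scoring without cytochalasin B, reading 10,000 cells from each duplicate well to reduce counting noise. Include a dead-cell stain and keep slides to confirm positives, since apoptotic debris inflates counts.
- Space doses about 1.4-fold apart approaching 55% cytotoxicity, because aneugens have narrow windows. Where growth stalls, also sample after a day's recovery, though this won't replace longer exposure.
- Validate against your present method using genistein, diethylstilbestrol, oestradiol, a couple of known negatives and some old borderlines.
- Retest positive polyphenols with catalase, as they can generate peroxide in medium.

Fix your decision rule beforehand, for example a dose-related doubling that exceeds your historical control range, rebuilt for the new method. Report a negative only when every arm reached its toxicity, solubility or concentration limit. If cytometer time is scarce, keep the schedule changes and score another 2,000 cells per dose on borderlines before rerunning them.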